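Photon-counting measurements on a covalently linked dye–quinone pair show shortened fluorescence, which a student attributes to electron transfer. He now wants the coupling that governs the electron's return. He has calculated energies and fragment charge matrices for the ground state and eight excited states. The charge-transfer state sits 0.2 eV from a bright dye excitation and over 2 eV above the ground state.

Write the computed state as |2⟩ ≈ |CT⟩ + c|LE⟩, mixing charge-transfer and local excitation. Its donor-minus-acceptor charge element with ground state G gains cΔq(G,LE). Two-state fragment charge difference gives |V| ≈ |ΔE Δq₁₂|/2, so the gap amplifies this contamination. Even fairly pure states can yield recombination couplings 30–100 times too high, whereas separation shifts within roughly threefold either way.

To unmix them, diagonalize Δq over all nine states, transform the Hamiltonian accordingly, and rediagonalize within neutral and charge-transfer blocks. Interblock elements are the couplings. Findings differ between laboratories, so add states until stable and compare both treatments.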